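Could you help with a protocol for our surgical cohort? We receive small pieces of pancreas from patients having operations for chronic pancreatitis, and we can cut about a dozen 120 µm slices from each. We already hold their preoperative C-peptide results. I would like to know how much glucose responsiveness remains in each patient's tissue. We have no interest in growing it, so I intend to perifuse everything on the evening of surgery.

I would move the main measurement to the next day. Slicing itself dampens glucose-stimulated insulin release for a while, and ordinary equilibration does not seem to lift the effect. In an evening run, you could blame pancreatitis for a deficit caused by preparation.

1. Have 35 mm dishes ready with gas-permeable perfluorocarbon bottoms, coated with collagen and fibronectin. Oxygen supply matters, and tissue submerged in transwells can become hypoxic overnight.
2. Make up BrainPhys at a final 5.5 mM glucose with 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. To restrain digestive enzymes, include 100 µg/mL soybean trypsin inhibitor, 10 µg/mL aprotinin and 10 µg/mL chymostatin.
3. Give the slices about 24 hours to recover, with no more than three in 1 mL per dish. Use a humidified 30 °C incubator at atmospheric oxygen, and renew the medium every 8–12 hours.
4. Transfer them to Krebs buffer with 3 mM glucose, and shake for 60–90 minutes at 37 °C.
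5. Put three or four in each chamber and run that warm buffer through for 90 minutes at 100 µL/min.
6. Sample every minute while applying 3 mM glucose, 16.7 mM glucose, 3 mM again and 30 mM KCl.
7. Express each sample's insulin as a multiple of the basal mean, and take the area under that curve during high glucose. Examine baseline stability, both stimulus responses and raw insulin, because leakage can make a responsive sample look weak. The absence of two phases does not mean failure.

Support for this delay comes from very few organ donors, and fibrotic surgical tissue may behave differently. For your first patients, divide neighboring slices between evening and next-day runs and compare within each person. Then fix one schedule for the cohort. Even rested slices have not been shown to reproduce secretion inside the patient.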